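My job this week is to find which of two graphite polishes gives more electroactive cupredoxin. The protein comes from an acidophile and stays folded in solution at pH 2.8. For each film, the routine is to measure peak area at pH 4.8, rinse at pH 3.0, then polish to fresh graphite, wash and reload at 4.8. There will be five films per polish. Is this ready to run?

An adsorbed protein meets acid here, with only its solution behaviour to vouch for it. Binding can make a tolerable pH permanently damaging, probably by distorting the fold, and this cupredoxin on graphite loses its wave by about pH 3.5.

To mislead me, though, that damage would have to precede a reading from the same film. Every area is recorded before the rinse, and the exposed layer is then polished away. The acid may well inactivate each film, but it can't change a number I've already collected.

I'll run the routine as written and compare the baseline-subtracted areas at pH 4.8.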